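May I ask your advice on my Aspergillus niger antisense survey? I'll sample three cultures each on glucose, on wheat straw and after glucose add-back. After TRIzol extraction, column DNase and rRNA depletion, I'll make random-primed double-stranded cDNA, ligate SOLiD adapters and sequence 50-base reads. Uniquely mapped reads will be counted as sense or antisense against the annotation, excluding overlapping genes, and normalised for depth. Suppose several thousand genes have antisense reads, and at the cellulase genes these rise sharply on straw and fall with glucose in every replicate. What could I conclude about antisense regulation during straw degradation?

A read reveals which strand was transcribed only if the library preserves the RNA's orientation. That usually means ligating distinct adapters directly to the RNA, or marking one cDNA strand so that it can be removed. When you make ordinary double-stranded cDNA first, the adapters can attach in either orientation. A purely sense transcript then gives reads on both strands in roughly equal numbers.

So could your antisense reads simply come from mRNA? If this were a stranded library with a percent or so of leakage, we could estimate that background and look above it. Here I see no step that retains strand information, so I would expect about half the reads at every expressed gene to be labelled antisense. That readily accounts for several thousand genes.

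The cellulase pattern follows as well. Those mRNAs are strongly induced on straw and repressed by glucose, so their wrongly labelled reads will rise and fall with them. Replicates will agree because they share both the biology and the preparation. DNase treatment, unique mapping and excluding overlapping genes cannot restore the lost orientation.

You could therefore conclude nothing about antisense regulation, including whether it is absent. With both strands pooled, the data would still show that transcripts from the cellulase loci increase on straw and decline after glucose add-back.

I would change the library method before sequencing, using either SOLiD's RNA-ligation whole-transcriptome protocol or dUTP second-strand marking. Include spike-in RNAs of known orientation to measure the remaining wrong-strand rate, then look for antisense signal well above that rate and for changes in the antisense-to-sense ratio. Confirm the best candidates with strand-specific northern blots or tagged-primer RT-PCR. If you have already made libraries, compare the two strands gene by gene: a split near 50:50 throughout would confirm that they need remaking from the RNA.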